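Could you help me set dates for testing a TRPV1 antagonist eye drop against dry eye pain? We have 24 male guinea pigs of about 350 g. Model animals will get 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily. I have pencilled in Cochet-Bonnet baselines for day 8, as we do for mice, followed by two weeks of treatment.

Move your baseline to day 21. Around day 10, expect swollen, sometimes ulcerated corneas that barely respond to touch. With dosing unchanged, they largely heal and turn hypersensitive by day 21. Your schedule would mix that reversal with the antagonist's effect.

Measure sensitivity before induction, reserve saline controls, and agree on monitoring and humane endpoints with your veterinarian, because some ulcers worsen.

On day 21, count spontaneous blinks and measure eyelid opening first. Then shorten the filament from 60 mm in 5 mm steps until two of three touches cause a blink. Expect roughly 50 mm in model animals and 25–30 mm in controls.

Randomize once edema and ulcers have largely resolved, staining and low tear production persist, and sensitivity exceeds that of controls. Otherwise, review welfare and retest later.

Give antagonist or vehicle on days 22–35, continuing both inducing agents. Credit analgesia only if treated animals move toward normal without corneal deterioration while vehicle animals stay hypersensitive.

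This timing rests on limited evidence from one laboratory, so confirm it by examining your own animals.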